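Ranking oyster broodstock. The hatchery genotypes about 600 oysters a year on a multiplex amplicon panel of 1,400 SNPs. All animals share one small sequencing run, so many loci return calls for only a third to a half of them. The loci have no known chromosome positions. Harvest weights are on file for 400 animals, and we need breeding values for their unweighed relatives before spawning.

Most people first hide known calls, see recovery R² near zero, and settle for marker means. That can cost accuracy.

1. Also impute all animals together by random forest regression, without phenotypes. Faint signals may add up across loci, whereas means blur relationships.
2. Predict weight from both matrices on identical, repeated cross-validation folds, because gains tend to be largest under heavy missingness, where recovery looks worst.
3. Keep whichever predicts held-out weights better, regardless of recovery R². The evidence comes from crops, so this check decides for oysters.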